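It is easy to thank the wrong ingredient for a rescue. A bacterial mutant receives its missing metabolic gene, switched on by a sugar, and regains a lost trait. But the sugar alone can sometimes restore that trait, in some cases probably by bypassing the block. Sugar-fed mutants carrying an empty vector reveal this.

Likewise, lipid-protein disks carrying a signalling protein can expand mouse blood progenitors, yet empty disks also raise cell counts, for unknown reasons. Comparison with buffer awards the whole gain to the cargo.

In each case, an ordinary part of the treatment earns credit for the interesting part.

**Exercise**

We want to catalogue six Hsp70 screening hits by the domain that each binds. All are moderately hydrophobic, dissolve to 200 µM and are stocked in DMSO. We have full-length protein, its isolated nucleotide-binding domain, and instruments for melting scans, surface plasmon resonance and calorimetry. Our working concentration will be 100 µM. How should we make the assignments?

**Solution**

Each hit brings general stickiness as well as a particular shape, and a solvent blank removes both. Stickiness is thus our sugar or empty disk, and shape our gene or cargo. Weak contacts could fill the catalogue with false sites, probably in whichever domain exposes more hydrophobic surface.

Even a detergent can raise Hsp70's melting temperature by 1–2°C while leaving the isolated domain unmoved, so that pattern cannot locate a site. Melt both constructs with vehicle, each hit, ADP and 100 µM CHAPS, matching buffer and DMSO. Measure the detergent shift's sign and size, since detergents also destabilise and findings vary between laboratories. Enter a domain only when the resonance response plateaus, stoichiometry is plausible and the constructs agree. List detergent-like hits that never saturate as having no evidence of a specific site over the range tested.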